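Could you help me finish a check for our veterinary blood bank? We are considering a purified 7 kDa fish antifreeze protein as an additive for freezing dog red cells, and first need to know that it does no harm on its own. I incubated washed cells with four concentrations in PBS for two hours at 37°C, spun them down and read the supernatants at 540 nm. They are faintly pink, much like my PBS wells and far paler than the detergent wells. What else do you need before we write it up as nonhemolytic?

I need one more plate, with bovine serum albumin (BSA) as the negative control. The pink PBS wells suggest background lysis, which added protein often reduces, probably by coating plastic and protecting membranes. Your additive could be suppressing that background while lysing cells itself. So far, you can say only that lysis did not exceed PBS, and an effect about as large as that background could be hidden.

First, dissolve BSA in exactly the buffer your protein is in, making an equimolar partner for all four concentrations. BSA is nearly ten times heavier, so make a second set matched in mg/mL. These controls matter more than anything else here.

Next, use one cell suspension to run the additive, both BSA sets, plain PBS and detergent side by side. Collect supernatant at the start as well as at two hours, so you can tell hemoglobin carried over from washing from that released during incubation.

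Then put the absorbances for each dose into this formula, once for each BSA set:

Percent hemolysis = 100 × (A_additive − A_BSA) / (A_detergent − A_BSA).

Show PBS as its own result. If it lies above BSA, it was the wrong zero, and additive wells below PBS would be another sign of protection. If PBS and BSA agree, your original comparison was fine. The evidence for this effect comes from practical observation, and I cannot tell you its size in dog cells.

Should the BSA wells redden considerably during incubation, try fresher blood, a shorter exposure or a BSA titration. If you decide to put carrier albumin in every well, keep a parallel test without it, since it can bind and inhibit some lytic agents.

Finally, don't reject the additive over a slight excess, as it may just be a poorer protectant than albumin. Check that the excess increases with concentration and holds against a second inert protein.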